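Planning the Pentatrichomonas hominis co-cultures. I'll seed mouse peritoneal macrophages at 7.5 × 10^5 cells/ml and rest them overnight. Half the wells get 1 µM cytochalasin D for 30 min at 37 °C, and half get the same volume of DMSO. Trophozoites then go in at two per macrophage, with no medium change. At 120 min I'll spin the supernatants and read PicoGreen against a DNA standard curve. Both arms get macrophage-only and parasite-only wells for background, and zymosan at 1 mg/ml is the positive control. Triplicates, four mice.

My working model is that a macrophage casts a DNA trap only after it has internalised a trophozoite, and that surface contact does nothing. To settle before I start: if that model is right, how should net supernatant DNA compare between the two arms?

Let's follow the model through both arms. With DMSO, macrophages contact trophozoites, internalise some and cast traps. With cytochalasin D, contact can still occur, but the actin remodelling needed for engulfment is blocked, so the trigger is lost.

Could the drug fail to stop uptake? We would need much of the phagocytosis to survive for the arms to look alike. A 30 min pretreatment at 1 µM normally inhibits macrophage uptake of large particles strongly, and a trophozoite is a large particle. Inhibition is reversible, but we aren't changing the medium, so the drug stays throughout. Provided the parasites arrive in a small volume, we might see some residual uptake, but hardly enough to erase the difference.

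Next, what else differs between the arms? The trophozoites also meet the drug, and either cell type might leak more DNA in it. Because each arm has its own macrophage-only and parasite-only wells, those effects should largely cancel, as long as we count the medium blank only once. Leakage peculiar to the co-culture would not cancel, but it would have to rival the trap signal, and there is little reason to expect that from this dose over two hours.

Finally, cytochalasin could reduce parasite attachment or interfere with trap extrusion itself. Both are plausible, and zymosan cannot separate them from an uptake block because it is also phagocytosed. However, both would push DNA down, so they limit our interpretation without reversing the prediction.

If the model is right, net supernatant DNA should be clearly lower with cytochalasin D than with DMSO, approaching zero if uptake is fully blocked. That result would support the model without proving that internalisation is the trigger. An undiminished signal, with microscopy confirming that uptake was blocked, would count against it.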